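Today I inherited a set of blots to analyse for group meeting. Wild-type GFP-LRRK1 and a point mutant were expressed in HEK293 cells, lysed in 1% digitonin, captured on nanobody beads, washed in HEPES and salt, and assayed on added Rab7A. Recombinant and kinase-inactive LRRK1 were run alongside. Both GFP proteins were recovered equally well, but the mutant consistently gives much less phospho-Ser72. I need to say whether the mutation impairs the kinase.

Plenty of LRRK1 with little activity makes me check how the cells were lysed. That pattern can come from 1% Triton X-100, which recovers the protein normally but leaves it sluggish. These cells went into 1% digitonin, though, and the washes contained no Triton. Digitonin, like 0.3% CHAPS, keeps the enzyme closer to recombinant activity, so I have no reason to repeat anything in another buffer.

Digitonin does extract only about half as much cellular Rab7A as Triton. I would care about that when choosing a buffer for lysate blots, but the substrate in these reactions was added from a tube.

I will therefore do the ordinary analysis. For each lane, I will divide phospho-Rab7A by total Rab7A and then by the LRRK1 band. The kinase-inactive lane gives me the background. Then I will express the mutant relative to wild type on the same blot and plot each replicate. If the numbers agree with what I see by eye, I will report that the mutation reduces kinase activity in this assay.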